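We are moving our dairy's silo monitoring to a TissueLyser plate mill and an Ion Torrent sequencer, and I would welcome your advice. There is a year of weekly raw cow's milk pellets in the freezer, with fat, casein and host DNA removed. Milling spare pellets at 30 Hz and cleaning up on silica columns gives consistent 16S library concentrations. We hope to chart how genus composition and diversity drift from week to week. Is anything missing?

You are missing an enzyme stage ahead of the mill. A plate mill also relies on bead impacts, so Staphylococcus and Streptococcus can be under-recovered, and Shannon diversity reduced, behind perfectly steady library concentrations.

Give every pellet two 30-minute digestions at 350 rpm. The first, at 37 °C, uses 450 µL PowerFood MBL with 100 U mutanolysin plus lysozyme. A constant 25 µg/mL final is a sensible choice for the latter, whose published dose is uncertain. For the second, at 55 °C, add 10 µL of proteinase K stock (12.5 mg/mL). Finish with 10 minutes at 70 °C before milling and column cleanup.

FastPrep speeds do not translate directly into hertz, and top speed may not be the most faithful. Put a digested cell standard containing those two genera, Corynebacterium and Gram-negatives through a short, slow programme and a long, fast one. Adopt whichever departs least from the true proportions.

Experience elsewhere is mixed, so verify the digestion on your equipment. Run one silo sample in replicate both ways, and judge the community profiles against replicate scatter before thawing the archive.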